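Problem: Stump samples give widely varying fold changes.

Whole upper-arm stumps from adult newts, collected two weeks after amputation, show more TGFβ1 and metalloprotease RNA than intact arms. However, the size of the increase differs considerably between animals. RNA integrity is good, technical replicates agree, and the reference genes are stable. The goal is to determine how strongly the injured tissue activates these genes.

Possible cause: The stumps hold different amounts of blood. Nucleated newt erythrocytes contain these transcripts and pool in dilated capillaries, raising the signal even without activation in resident cells. Adding replicates cannot identify the source.

Diagnosis: Put whole blood on the same plate as stump and intact samples. If it amplifies, rinse blood cells on a 15 µm mesh and centrifuge the retained fraction through 30% Ficoll at 100 g for 20 minutes. Confirm microscopically that leukocytes are gone, then retest with minus-RT controls for genomic DNA.

The deciding step is in situ hybridization on two-week stumps, with autofluorescence controls. Look for labeled erythrocytes within vessel walls, remembering that they also take up nuclear stains.

For supporting evidence, quantify adult globin throughout. Dividing the linear target/globin ratio of purified erythrocytes by that of each stump approximates their share. This is unvalidated, and expression may change near wounds.

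Reporting: Describe whole-stump enrichment and list both erythrocytes and resident cells until you have localized it. This explanation derives from a single species and other groups' results are mixed, so confirm it in your material.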